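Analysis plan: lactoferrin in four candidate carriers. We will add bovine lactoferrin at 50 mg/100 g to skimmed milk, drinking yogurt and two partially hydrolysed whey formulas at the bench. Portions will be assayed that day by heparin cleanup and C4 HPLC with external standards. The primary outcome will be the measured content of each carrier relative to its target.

The customary single pH 8 phosphate extraction suits milk and yogurt but misses about half the addition in some partially hydrolysed formulas. Because laboratories' results differ, we will determine recovery in each carrier from spiked and unspiked triplicates, dividing their mean difference by the dose. All will first receive two warm extractions in 200 mM phosphate, pH 8, which we will retain wherever recovery is 90–110%. Carriers below 90% will be reassayed using pH 6.0 phosphate supplemented with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20.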